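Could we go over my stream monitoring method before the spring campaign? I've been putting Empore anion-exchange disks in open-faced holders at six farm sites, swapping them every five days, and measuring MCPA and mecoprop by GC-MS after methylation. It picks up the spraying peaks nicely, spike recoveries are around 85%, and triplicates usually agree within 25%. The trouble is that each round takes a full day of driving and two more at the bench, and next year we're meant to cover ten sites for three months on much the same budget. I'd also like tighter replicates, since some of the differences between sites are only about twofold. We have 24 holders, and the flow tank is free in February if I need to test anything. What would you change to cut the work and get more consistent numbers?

I'd cover each disk with a polyethersulfone (PES) membrane and aim for ten-day deployments. The membrane slows uptake, protects the disk and damps the flow differences that probably drive much of your scatter. Three months then takes nine rounds instead of eighteen. Spraying peaks will still contribute to each average, but you'll lose detail on their timing.

1. Use 0.2 µm PES, soaked in methanol and then water. Lay it on the wet, conditioned disk without trapping air, and mount all holders at the same depth and orientation in similar flow.

2. Recalibrate in February, because your bare-disk rates won't apply. Hold the tank at about 1 µg/L and spring temperature, using stream water since nitrate, sulfate and organic matter may compete for the sorbent. Pull triplicates on days 2, 4, 7, 10 and 14, measuring the water each time, then repeat at a second velocity. Check that uptake is linear, any initial lag is short, and your cleanest site would still be quantifiable. Even on covered disks, mecoprop can get halfway to equilibrium in about a week, so long deployments read low. Go to ten days, or fourteen, only if including those points barely changes the slope.

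3. Add deuterated MCPA and mecoprop to the disks before elution, if you don't already. Your 85% recovery is fine, but these correct for variation in extraction and methylation.

4. Deploy duplicates at all ten sites, leaving four holders for a field blank and third replicates where sites are closest. Reload on the bank. If you reach 15% variation, duplicates over repeated rounds should comfortably resolve twofold differences.

5. Freeze the disks at -20 °C and process two rounds together. If you can get LC-MS/MS time, negative electrospray removes the methylation step altogether.

If peak timing matters, keep five-day bare disks at one nearby site during the main spraying weeks, using the three extra holders. If covered disks collect too little, first reduce your final extract volume. Failing that, keep your five-day swaps. Weekly bare disks would cut you to thirteen rounds, but they can start breaking down at about that age in fast water, so first check in the tank that they stay intact and linear that long.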